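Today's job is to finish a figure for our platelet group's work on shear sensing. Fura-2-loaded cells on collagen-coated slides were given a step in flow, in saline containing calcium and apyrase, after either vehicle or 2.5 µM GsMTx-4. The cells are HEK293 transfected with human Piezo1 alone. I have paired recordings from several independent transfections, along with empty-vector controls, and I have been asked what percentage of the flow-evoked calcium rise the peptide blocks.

Does this need anything beyond the vehicle control? With platelets in this buffer, it would. Apyrase preserves their P2X1 channels, as ectonucleotidases do in blood, and 2.5 µM GsMTx-4 trims P2X1 calcium responses by some 40%. To avoid crediting that loss to mechanosensing, I would test the peptide against a background of 1 µM NF449.

But these are HEK293 cells, which have no functional P2X1 of their own, and the only channel introduced was Piezo1. Apyrase cannot preserve a receptor that is absent. A P2X1 antagonist has no job here, so I will use the ordinary comparison.

I will subtract the resting signal from each peak and average within each transfection. Percentage block is then 100 × (1 − treated rise/vehicle rise), with transfections as my replicates. The empty-vector traces go in the same figure to show how much of the flow response occurs without added Piezo1. The legend will identify vehicle as the denominator and confine the conclusion to these transfected cells.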